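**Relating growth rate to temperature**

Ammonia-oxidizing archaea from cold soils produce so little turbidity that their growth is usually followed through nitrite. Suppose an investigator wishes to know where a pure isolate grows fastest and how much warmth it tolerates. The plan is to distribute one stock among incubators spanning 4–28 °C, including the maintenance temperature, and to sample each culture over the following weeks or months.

Nitrite accumulates as the product of energy metabolism, and it mirrors biomass as long as growth is balanced. Cells can, however, go on metabolizing temporarily at temperatures too high for sustained growth. In a cold-adapted soil archaeon, the temperature that ranks first in the initial batch can yield a lower rate at each transfer, while a slightly warmer culture can nearly stop upon its first transfer. A single series can consequently exaggerate both optimum and maximum.

The standard precaution is serial passage. Triplicate cultures are grown at each temperature, and rates are taken from the linear portions of semi-log nitrite plots. Cultures at the apparent optimum and the next temperature above are then transferred repeatedly without changing incubator. Suitable starting conditions are a 20% v/v inoculum, taken at 600–700 μM nitrite, and three passages in total. Temperatures with continually falling rates are rejected in favour of cooler ones, which can lower the estimate by roughly 3 °C.

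Describe nitrite production at rejected temperatures as short-term activity, and report the fastest temperature with stable rates as the optimum.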